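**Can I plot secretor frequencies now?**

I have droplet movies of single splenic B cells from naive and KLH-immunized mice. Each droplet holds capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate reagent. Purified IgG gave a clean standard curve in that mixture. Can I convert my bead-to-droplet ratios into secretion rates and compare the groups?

**Best answer:** You could count unreadable cells as nonsecretors. With lactate reagent present, B cells can destroy the dye's fluorescence across their droplets, sometimes in half the sample. Ratios and cell-free standards can hide this.

First run live cells from both groups with and without the reagent. Calculate each occupied droplet's percentage fall in overall brightness, from first frame to dimmest later frame. Above the reagent-free median plus three standard deviations, label IgG unmeasurable, and report that fraction. Dropping these cells favors low lactate producers, so if many fade, compare IgG using the reagent-free runs.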